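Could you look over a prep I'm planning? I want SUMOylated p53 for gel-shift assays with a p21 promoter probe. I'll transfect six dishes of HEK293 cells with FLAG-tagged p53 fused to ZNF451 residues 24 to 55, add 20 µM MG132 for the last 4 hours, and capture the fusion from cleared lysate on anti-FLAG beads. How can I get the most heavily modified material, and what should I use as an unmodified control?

The SUMO2/3 signal on this fusion, immunoprecipitated from cleared HEK293 lysate, goes down after the MG132 treatment you describe, while total fusion does not change significantly. A step meant to protect your conjugates can therefore cost you material. The drug also lowers free SUMO2/3, which may be the cause, since the module needs both a donor SUMO and a second one on the back of the E2. Labs get different results with proteasome inhibition, so run a pilot first.

1. Split one transfected pool. Give half 20 µM MG132 for 4 hours and half the same volume of DMSO.
2. Lyse part of each in your standard buffer and part in hot SDS, with N-ethylmaleimide to block SUMO proteases. Hot SDS recovers any insoluble conjugates that clearing would discard.
3. Dilute the SDS to 0.1% or less, immunoprecipitate all four samples, and blot for SUMO2/3 and FLAG.
4. Divide each SUMO2/3 signal by its FLAG signal, and compare drug with DMSO within each lysis method.

For the control, replace four residues with alanine in each of the module's two SUMO-interacting motifs. Mutating only the first suppresses activity in purified reactions but leaves some modification in cells. Confirm the double mutant by immunoprecipitation, because lysate blots can miss faint conjugates.

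Then let the ratios set the protocol. If MG132 raises the ratio, keep it, as it is the right choice when the proteasome is removing conjugates. If the ratio falls only with standard lysis, switch to hot SDS for measuring modification. Your gel shifts need folded p53, though, so in that case make the binding material by standard lysis of untreated cells. If the ratio falls with both methods or stays level, grow all six dishes without MG132.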